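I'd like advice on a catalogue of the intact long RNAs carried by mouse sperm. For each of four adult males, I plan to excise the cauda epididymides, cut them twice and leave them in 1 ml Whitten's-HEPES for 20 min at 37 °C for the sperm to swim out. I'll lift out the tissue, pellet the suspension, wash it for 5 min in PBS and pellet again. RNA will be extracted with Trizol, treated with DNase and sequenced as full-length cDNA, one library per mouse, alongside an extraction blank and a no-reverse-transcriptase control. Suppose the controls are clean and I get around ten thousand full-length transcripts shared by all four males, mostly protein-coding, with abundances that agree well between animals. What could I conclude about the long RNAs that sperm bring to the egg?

The first thing I'd compare is how much intact RNA each kind of cell puts in your tube. Roughly, a sperm holds 10 to 100 fg of RNA, much of it fragmented, while a somatic cell holds 10 to 20 pg, largely intact. Ten million sperm would give about 100 to 1,000 ng, and just 1% somatic contamination would add 1,000 to 2,000 ng. Full-length sequencing tilts this further. If only a tenth of sperm messages are intact, roughly one somatic cell per few thousand sperm could rival their signal.

Your preparation is unlikely to be that clean. Cutting releases epithelial cells, blood cells and epididymal fluid, and lifting out the tissue leaves those behind. Because you pellet the whole suspension, swimming selects very little, and the cells sediment with the sperm on both spins. PBS dilutes soluble RNA but neither lyses cells nor reliably strips adherent vesicles. Your blank and no-RT control cannot detect this genuine tissue RNA, and four identical dissections would reproduce it well.

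There is also the question of delivery. Cauda sperm often retain cytoplasmic droplets that are largely shed before fertilisation. Their RNA could be a meaningful share of what remains, though I'd expect somatic RNA to be the larger problem.

You could conclude that these transcripts are reproducibly present in a crude cauda suspension, with a substantial and possibly dominant somatic contribution. You could not yet say that sperm carry them or bring them to the egg. I'd add a true swim-up or gradient, followed by somatic cell lysis and thorough washing, and sequence the crude, purified and tissue fractions. Using spike-ins and sperm counts, look for transcripts whose copies per sperm hold steady as Ptprc, epithelial keratins and intact 28S rRNA disappear. Those are your credible candidates, and delivery would then need evidence of paternal transcripts in freshly fertilised eggs.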